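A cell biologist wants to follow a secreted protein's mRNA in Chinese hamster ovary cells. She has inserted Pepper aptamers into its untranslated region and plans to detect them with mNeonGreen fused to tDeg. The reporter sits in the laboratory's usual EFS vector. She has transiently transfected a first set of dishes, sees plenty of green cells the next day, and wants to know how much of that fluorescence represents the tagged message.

Green cells alone cannot answer her question. Unbound reporter stays dark only while degradation keeps pace with synthesis, so expression must fall within a window: too much lights up cells lacking Pepper, and too little leaves a faint signal.

Even the moderate EFS promoter can overshoot. In transiently transfected HEK293T cells, expect bright controls and roughly twofold activation from EFS, against roughly tenfold from UbC and sixfold from the weaker miniCMV. These guides rest on limited evidence, and hamster cells may rank the promoters differently.

She should therefore build UbC and miniCMV versions and transfect each construct with and without Pepper, keeping aptamer expression comparable. At her intended imaging time, she should measure them by cytometry and calculate:

Activation = mean fluorescence with Pepper ÷ mean fluorescence without Pepper.

She should state whether autofluorescence was subtracted, since subtraction raises the ratio. The right construct has the highest ratio that also offers a nearly dark control and usable signal. Only then can she attribute most of the fluorescence to her message.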